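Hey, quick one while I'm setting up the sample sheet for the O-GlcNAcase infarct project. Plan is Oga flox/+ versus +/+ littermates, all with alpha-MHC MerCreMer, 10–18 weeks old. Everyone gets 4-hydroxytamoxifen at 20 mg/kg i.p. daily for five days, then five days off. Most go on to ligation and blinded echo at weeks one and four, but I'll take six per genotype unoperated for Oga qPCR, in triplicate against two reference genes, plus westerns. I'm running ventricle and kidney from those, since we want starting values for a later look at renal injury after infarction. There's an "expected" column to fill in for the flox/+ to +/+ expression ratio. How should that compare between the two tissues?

The detail that sets this is the alpha-MHC promoter. The 4-hydroxytamoxifen reaches both organs, but MerCreMer is expressed in cardiomyocytes, so only they should lose the floxed allele. Kidney keeps two working copies in both genotypes, so the ratio should be reduced in ventricle and about 1 in kidney.

Since you're deleting one allele, complete recombination would give about 0.5 in the myocytes themselves. Whole ventricle will probably read somewhat higher, because fibroblasts, endothelial cells and any unrecombined myocytes still contribute normal transcript. Oga expression also tends to rise when O-GlcNAc goes up, so the remaining allele may make up part of the loss. Those effects shrink the cardiac drop without changing its direction.

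Tamoxifen with MerCreMer can transiently stress the heart, and five days off is fairly short, but both genotypes carry the Cre and get the same dosing, so that should largely cancel in the ratio, as should any knock-on effect on the kidney. Ten days from the first dose is also ample for the existing mRNA to turn over, and these mice are unoperated, so there's no infarct to affect renal expression.

For the sheet, I'd put roughly 0.6 for ventricle (about 0.5–0.8 would be unsurprising) and 1.0 for kidney. The westerns should follow the same pattern, though the cardiac protein drop may be a little smaller.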